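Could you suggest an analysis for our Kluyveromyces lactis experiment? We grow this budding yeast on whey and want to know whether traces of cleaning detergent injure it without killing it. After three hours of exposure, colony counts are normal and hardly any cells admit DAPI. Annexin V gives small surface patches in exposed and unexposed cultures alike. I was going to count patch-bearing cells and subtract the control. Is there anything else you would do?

Yes, I would repeat the staining with a scar marker. Saccharomyces exposes phosphatidylserine at bud scars without any injury. Subtraction cannot fix that background if detergent changes the share of mothers or wounds cells that were already positive. The evidence is slim and may not transfer to your species, so see whether your control patches sit on scars.

1. Digest the walls lightly with Zymolyase in buffered 1.2 M sorbitol, leaving scars recognizable.
2. Apply red Annexin V for 20 minutes, follow with Calcofluor white, and collect whole-cell stacks.
3. Disregard patches on chitin rings, which are scars. Retain those on chitin spots, since wounds gather chitin too.
4. Compare cultures by the percentage of cells with any patch outside scars, tallying lysed or uniformly bright cells separately.

Your DAPI result could also be several times too low, because wounds appear to reseal quickly when calcium is available. Give undigested cells 15 minutes in DAPI medium with nothing added, detergent, 20 mM EGTA, or both. Strong uptake confined to the combination supports wounding and repair, although EGTA may itself make cells more fragile.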